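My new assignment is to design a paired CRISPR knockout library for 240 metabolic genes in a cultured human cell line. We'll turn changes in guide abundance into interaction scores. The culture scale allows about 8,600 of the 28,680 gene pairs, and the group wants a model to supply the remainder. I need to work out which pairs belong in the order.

I'll be missing 70%, well past the roughly 40% up to which I'd happily scatter pairs. Budding yeast maps with half or more computationally withheld can be filled in better when the retained pairs link a random reference panel to every gene. Whether human knockouts behave that way is an open question, and the outcome already changes from lab to lab.

So I need a dense human map from a similar assay. I'll pick 16% of its genes randomly and withhold every pair containing none of them, then withhold equally many random pairs from a duplicate. I'll run our model on both and correlate predictions with withheld scores, over 30 fresh draws.

I'll also include protein interactions and coexpression, since such features can add roughly a fifth or more to performance in yeast data this sparse. Withheld pairs must stay out of those inputs.

I'll draft the library around 38 random panel genes and order it if the panel wins consistently. If it loses, I'll order scattered pairs, and if they're level, the cheaper library.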